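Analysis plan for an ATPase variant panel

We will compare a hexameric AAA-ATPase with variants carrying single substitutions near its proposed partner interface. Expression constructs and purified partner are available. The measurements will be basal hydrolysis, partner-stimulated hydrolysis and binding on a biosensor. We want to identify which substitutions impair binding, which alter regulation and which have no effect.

Purifying the whole panel in one buffer would not guarantee a fair comparison. Variants can respond differently to the absence of nucleotide, so one condition may produce an apparent loss of function or mask a defect. Brief exposure to ATP at assay time does not reliably remove that history. Every protein will therefore be evaluated after two purifications.

1. We will split each harvest, including wild type, before lysis. One half will receive no added nucleotide. The other will have 1 mM ADP in all buffers through size exclusion. Magnesium and everything else will be identical.
2. We will measure protein by Bradford assay, because ADP absorbs ultraviolet light, and record both yields. A poor yield that improves with ADP will be flagged, but a good yield will not exempt any variant.
3. We will calculate free ADP carryover as buffer concentration divided by dilution factor. A twentyfold dilution leaves 50 µM. All assays will be brought to the same final ADP to separate history from direct inhibition.
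4. We will report specific activity without partner, specific activity with saturating partner, and the second divided by the first. A high basal rate alone can lower this ratio.
5. Binding will be measured for both preparations with equal ATP in sample and running buffer. We will inspect dissociation, since an unstimulated variant may bind but fail to release.
6. Each variant will be compared with wild type from the same condition, across independent preparations.

Defects found under both conditions will be attributed to the mutation with greater confidence. Binding by either preparation will establish the ability to bind. Discordant results will both be reported with their purification conditions and checked against cellular phenotypes where available.

Support for this design comes from one enzyme at one ADP concentration, so we will begin with a pilot. We will not assume that either preparation better represents the cell, and mechanistic claims will await measurements of folding, assembly and bound nucleotide.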